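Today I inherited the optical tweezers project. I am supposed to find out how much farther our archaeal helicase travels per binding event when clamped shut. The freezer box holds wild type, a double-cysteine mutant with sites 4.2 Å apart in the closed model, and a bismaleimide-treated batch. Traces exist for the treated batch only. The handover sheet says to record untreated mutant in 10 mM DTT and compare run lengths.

At 4.2 Å, those cysteines could clamp the enzyme themselves through a disulfide that outlasts 10 mM DTT. I should expect long runs from untreated mutant, perhaps a kilobase or more. Following the sheet could mean comparing two clamped enzymes.

I will first make a trustworthy reference by reducing, removing reductant and crosslinking straight away. Then all three proteins go through bulk unwinding at 0, 10, 25, 50, 100 and 150 mM fresh DTT, sampled inside a minute. If only untreated mutant weakens, I have evidence for a disulfide. If all weaken, DTT is probably inhibiting generally.

I want the least DTT and time that flatten the untreated/crosslinked ratio at its minimum. I'll try 100 mM, pH 8, for 30–60 minutes at room temperature. That is a guess, and the concern rests on one helicase, so I'll check acid-quenched, denatured, alkylated assay samples by mass spectrometry.

Every flow channel needs the chosen concentration for both proteins, since washing could let the bond reform. If the tethers cannot cope, I'll make a single-cysteine control.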